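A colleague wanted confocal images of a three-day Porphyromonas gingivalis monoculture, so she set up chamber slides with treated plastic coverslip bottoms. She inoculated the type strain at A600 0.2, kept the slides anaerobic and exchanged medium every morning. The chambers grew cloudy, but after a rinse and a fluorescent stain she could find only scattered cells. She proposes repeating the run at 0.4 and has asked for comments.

I would go down to 0.01 instead, a twentyfold dilution of her original seeding suspension. Cloudiness suggests that the bacteria grew but did not stay attached. When this species grows alone on plastic, heavy seeding can weaken or prevent the biofilm, so doubling it may waste another run. A start of 0.01 can establish well even with daily exchanges. The effect has not been quantified and its cause is unknown, so she should include neighboring chambers at 0.003 and 0.2 and compare coverage after rinsing before considering anything denser.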